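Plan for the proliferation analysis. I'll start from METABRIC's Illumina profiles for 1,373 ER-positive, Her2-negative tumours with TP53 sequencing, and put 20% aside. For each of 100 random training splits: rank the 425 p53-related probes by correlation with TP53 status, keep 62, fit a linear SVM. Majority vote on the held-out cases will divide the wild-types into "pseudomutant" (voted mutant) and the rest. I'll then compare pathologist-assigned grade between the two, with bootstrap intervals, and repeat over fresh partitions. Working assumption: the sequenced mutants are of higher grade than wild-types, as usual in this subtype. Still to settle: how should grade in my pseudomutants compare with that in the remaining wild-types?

Let's draw the training contrast first, with mutants on one side and wild-types on the other. They differ in TP53 sequence, but also, by our assumption, in grade. Many p53-related genes are cell-cycle genes, so ranking probes by correlation with mutation should favour those that track proliferation. A held-out wild-type tumour gets voted mutant when it shares that pattern. Grade includes mitotic count, along with nuclear pleomorphism and tubule formation, so we have a direct link between the vote and what the pathologist sees.

Now we ask whether the classifier could be learning a quirk of METABRIC or the Illumina array. Both of our groups come from the same cohort and platform, so a uniform probe bias really does cancel. A batch or hospital effect need not, and fresh partitions wouldn't expose it. But it would have to track TP53 status strongly enough to dominate 62 selected probes, and also track grading habits to manufacture a grade difference. Against a signal as strong as proliferation, that is unlikely. Platform dependence matters mainly if we export the classifier.

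We should also ask whether the comparison is circular. Grade never enters training, and probes are selected without the held-out cases, so the association would be real. However, we are selecting proliferative tumours, which can arise with intact p53. That limits the mechanistic interpretation without changing the expected direction.

So we should expect pseudomutants to have higher grade than the remaining wild-types, with more grade 3 and fewer grade 1 tumours, approaching the sequenced mutants and possibly matching them. Each held-out set of about 275 will contain perhaps only a few dozen pseudomutants at most, so individual intervals may be wide, but the direction should recur across partitions. We can describe them as a more proliferative, mutant-like group, though grade alone won't establish p53 inactivation.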